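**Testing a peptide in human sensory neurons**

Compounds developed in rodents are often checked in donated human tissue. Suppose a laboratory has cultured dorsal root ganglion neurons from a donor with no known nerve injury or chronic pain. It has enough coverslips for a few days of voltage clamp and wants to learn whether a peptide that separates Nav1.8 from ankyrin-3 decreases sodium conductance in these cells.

Sodium conductance measurably depends on this interaction when sensory neurons are sensitized or injured, but not when they are resting. A simple treated-versus-control comparison could therefore suggest a false species difference.

Give peptide or scramble for 24 hours, follow with 30 minutes of 250 µM 8-Br-cAMP at 37°C, and record at once. Judge activity between the two stimulated groups. Because the evidence is slight and human cells may differ, keep some coverslips unstimulated. Unless stimulation demonstrably increases conductance in the scramble group, an absent peptide effect is uninterpretable.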